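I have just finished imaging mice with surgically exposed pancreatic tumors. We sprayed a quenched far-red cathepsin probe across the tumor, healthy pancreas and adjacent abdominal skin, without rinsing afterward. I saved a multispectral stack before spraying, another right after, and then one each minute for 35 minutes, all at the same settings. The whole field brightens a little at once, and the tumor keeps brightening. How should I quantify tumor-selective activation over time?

Each pixel collects light from tissue, activated probe and intact probe, whose quenching is incomplete. That last source probably explains the immediate glow. A single dye spectrum would mostly call it activation, and first-frame subtraction cannot follow liquid that later pools or drains.

Your most useful step is to measure the two probe states separately, since their spectra can differ. Use the freshly sprayed skin for intact probe, because tumor can start activating within a minute. Use the tumor at its maximum for activated probe. From each, subtract the same region's unsprayed spectrum.

Add that mouse's autofluorescence and the bare stage to the library, then fit all stacks as nonnegative sums of these four fixed spectra. For each region, total the activated weight, remove its pre-spray value, and divide by treated area.

Look for skin staying low in that channel while tumor rises, and verify that an inhibitor suppresses the rise. The accuracy benefit is unestablished, so also run the fit without the intact component. Should the two spectra prove inseparable, use one with baseline subtraction and the inhibitor control.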